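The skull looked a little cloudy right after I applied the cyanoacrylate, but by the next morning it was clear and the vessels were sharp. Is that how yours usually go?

That's a normal course for this prep, and sharp vessels the next morning mean it has worked. Cyanoacrylate often looks hazy at first, particularly with a trace of moisture on the bone, and the skull becomes clearer as the glue soaks in and cures. There's no need to add more or redo anything.

Take a reference picture of the vessels now, cover the surface with removable silicone between sessions, and start imaging after the usual recovery period. If it dulls later, try a drop of saline. Haze that disappears when wet is just surface scuffing, which a thin coat of clear nail polish will fix. Cloudiness that persists and spreads underneath suggests lifting or infection and needs a closer look.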